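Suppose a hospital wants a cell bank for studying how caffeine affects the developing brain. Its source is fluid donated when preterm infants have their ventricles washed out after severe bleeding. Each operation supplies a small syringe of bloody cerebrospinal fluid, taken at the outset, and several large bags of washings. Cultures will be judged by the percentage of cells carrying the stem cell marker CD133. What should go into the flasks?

Only the cells from the syringe should go in, provided it was filled before irrigation began. Spin that fluid by itself at 370 × g for 10 minutes and plate the pellet on Matrigel in neural stem cell medium. The bags look generous, but expect only about a quarter of the cells grown from them to carry CD133 at passage 3, against roughly two thirds from undiluted fluid. Mixing would probably make your bank less pure. These expectations rest on little evidence, so check them with separate flasks from each donor.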